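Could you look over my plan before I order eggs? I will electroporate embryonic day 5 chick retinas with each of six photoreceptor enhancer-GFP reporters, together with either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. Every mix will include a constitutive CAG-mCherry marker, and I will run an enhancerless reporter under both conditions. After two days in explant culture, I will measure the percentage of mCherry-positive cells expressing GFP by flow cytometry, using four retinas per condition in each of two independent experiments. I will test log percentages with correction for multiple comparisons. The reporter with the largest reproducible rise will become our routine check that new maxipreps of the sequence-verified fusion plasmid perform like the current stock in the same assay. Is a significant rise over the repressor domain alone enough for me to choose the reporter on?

A rise caused by a repressor is probably indirect. The fusion might silence another repressor, or push progenitors toward a cell type in which the enhancer is active. That would matter if you were claiming that Onecut1 binds the enhancer, but you only need a response that depends reliably on working fusion plasmid, and a change in cell fate can serve perfectly well.

Your percentage could also rise without any new cells turning green. If the fusion killed GFP-negative cells or slowed their division, the denominator would shrink. If it dimmed mCherry, your gate would favour heavily electroporated cells, which are more likely to show GFP. I can't exclude either, but a general gating effect should tend to lift several reporters together, and a reproducible, selective effect of the fusion on cell numbers would still reflect its activity.

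The more troublesome explanations are those unrelated to the fusion, and your design covers them reasonably well. The repressor domain alone accounts for extra DNA and general effects of Engrailed. The enhancerless reporter under both conditions would reveal activation of the basal promoter, or dying cells becoming autofluorescent in the green channel. Scoring within the mCherry population absorbs much of the variation in electroporation. A contaminant peculiar to the current stock is conceivable, but I would expect it to harm cells broadly rather than raise one enhancer's output strongly while leaving the empty reporter quiet.

Picking the best of six will probably flatter the winner's effect a little. However, correcting for multiple comparisons and requiring the rise in two independent experiments make a pure fluke unlikely, and four retinas per condition each time should be adequate for the large effect that a routine check needs. A percentage can also level off at high plasmid doses and conceal a modest loss of potency. That limits what a pass says about other doses, but you are asking whether a prep performs like the current stock in this same assay, and the sequence is already verified.

So yes, I am fairly confident that a significant, reproducible rise, read against your enhancerless control, is enough for this choice. Go ahead and order the eggs.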